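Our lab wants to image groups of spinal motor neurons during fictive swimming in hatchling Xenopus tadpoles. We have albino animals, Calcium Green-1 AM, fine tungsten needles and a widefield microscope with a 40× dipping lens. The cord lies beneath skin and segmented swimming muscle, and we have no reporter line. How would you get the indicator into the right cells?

Pigment often obstructs tadpole imaging, but your albinos spare you that. The useful feature is that your targets are mingled with other cells in one place, yet send processes to somewhere most of those others never go. Offering a label at that second site can sort the cells for you, whereas cutting towards their bodies may forfeit the advantage.

For motor neurons, that site is muscle. Excavating it could sever their axons and stain interneurons, whose rhythms you might then report as motor activity. In zebrafish larvae, skin removal and an hour of dye on intact muscle suffice to label most local motor neurons and few other cells, probably through axonal uptake. The evidence is slim and relies on a proxy dye, so in Xenopus this is only a promising guess.

Try it first. Dissolve 50 µg of indicator in 20 µL of Pluronic F-127:DMSO (1:4) and dilute 1:50 in your saline. Under anesthesia, lift the trunk skin off both sides without cutting muscle, bathe for a full hour in the dark, and rinse well. Ventral position and swim-locked signals would support motor identity without proving it. Before relying on the method, fill a sample of loaded cells with a red tracer by pipette, and look for axons leaving the cord to end on muscle.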